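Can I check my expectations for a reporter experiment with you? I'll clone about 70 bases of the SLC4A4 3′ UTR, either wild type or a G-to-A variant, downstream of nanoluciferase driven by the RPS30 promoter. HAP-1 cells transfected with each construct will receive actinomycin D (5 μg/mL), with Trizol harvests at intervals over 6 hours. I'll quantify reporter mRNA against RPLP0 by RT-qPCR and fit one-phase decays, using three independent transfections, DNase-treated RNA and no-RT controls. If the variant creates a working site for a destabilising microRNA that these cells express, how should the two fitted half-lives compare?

A functional microRNA site adds a decay route to the reporter's basal turnover. As a rough illustration, a 6-hour basal half-life corresponds to a rate of 0.12 per hour. A site increasing that rate by 50–100% would give a half-life of 3–4 hours, leaving 25–35% of the RNA at the final harvest instead of 50%.

One concern is that transfected reporter could saturate the microRNA. A well-expressed microRNA has roughly thousands of copies per cell, acts repeatedly and already serves thousands of endogenous sites. A housekeeping promoter such as RPS30 plausibly adds hundreds to a few thousand transcripts. Heavily transfected cells could weaken the difference, but abolishing it would require overwhelming that existing target pool in most expressing cells, which is unlikely at modest plasmid doses.

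Another concern is whether the machinery and reference last through the chase. Actinomycin D at 5 μg/mL, about 4 μM, stops transcription quickly relative to these decay times. It also stops microRNA production, but Argonaute-loaded microRNAs generally persist well beyond 6 hours. RPLP0 mRNA is also long-lived, and any slow loss would lengthen both apparent half-lives without changing their order.

The variant should therefore have the shorter fitted half-life, plausibly by a modest factor of up to about two for a single site. Each curve should be normalised to its own time zero, and the plateau should be shared or constrained if decay is incomplete. A wild-type half-life well beyond 6 hours would be imprecise, but the expected direction stands.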